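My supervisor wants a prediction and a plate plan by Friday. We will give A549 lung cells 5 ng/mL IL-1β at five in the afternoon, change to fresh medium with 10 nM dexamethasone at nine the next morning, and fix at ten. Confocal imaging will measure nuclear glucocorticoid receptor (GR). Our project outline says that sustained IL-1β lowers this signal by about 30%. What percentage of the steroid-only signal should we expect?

I will start by writing out the medium in each phase. Ours contains cytokine overnight and only steroid during the challenge. The 30% figure applies when "sustained" includes the steroid hour, so I cannot borrow it for our schedule.

My prediction for the protocol as written is about 100%. Inhibition appears to need both prior exposure and ongoing signaling, and sixteen hours of buildup does not guarantee one hour of persistence. Nor will I count on receptor depletion, since the modest overnight loss of cytoplasmic GR need not leave a nuclear deficit. To get about 70%, we should add IL-1β again with the dexamethasone.

The plate needs four steroid arms: no cytokine, pretreatment only, co-treatment only, and continuous exposure. I expect only the last to fall clearly. I will include vehicle and cytokine-only controls and change the medium identically everywhere.

Within each independent experiment, I will calculate 100 × arm nuclear intensity / steroid-only nuclear intensity. Then I will estimate (continuous − pretreatment only) − (co-treatment only − steroid only) across experiments. A negative value means more than additive inhibition.

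I will report nuclear and cytoplasmic intensities separately and measure total GR, because receptor loss may contribute alongside altered transport. If we care how long inhibition lasts, I will vary the gap between washout and challenge.

A positive result needs confirmation by fractionation and immunoblotting, an IL-1β titration, and reversal with 1 µg/mL IL-1 receptor antagonist. For function, I will measure FKBP51, TTP and IRF8 as well as GILZ and DUSP1, since the last two can be spared at this steroid dose.

These expectations rest on one line and one washout schedule, and the mechanism is unsettled. I will interpret a flat washout arm only if the continuous arm shows inhibition, and even then I cannot exclude a small decrease.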